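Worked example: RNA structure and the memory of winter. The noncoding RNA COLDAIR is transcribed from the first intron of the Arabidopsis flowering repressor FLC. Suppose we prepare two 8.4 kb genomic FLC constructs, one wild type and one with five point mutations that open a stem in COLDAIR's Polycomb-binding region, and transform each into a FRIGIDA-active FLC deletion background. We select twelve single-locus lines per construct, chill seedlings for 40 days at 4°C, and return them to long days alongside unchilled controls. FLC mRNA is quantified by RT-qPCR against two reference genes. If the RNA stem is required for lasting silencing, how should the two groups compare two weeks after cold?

The mutant lines should have clearly more FLC mRNA than the wild-type lines, with each line expressed relative to its own unchilled control. Wild-type FLC should remain strongly repressed, while mutant FLC should rebound towards its starting level, and those plants should flower later.

Cold first turns FLC transcription down, largely independently of Polycomb. Keeping it off in the warmth requires Polycomb to establish and spread H3K27me3 across the gene. If the stem is needed for that memory, both groups may be repressed at the end of chilling, but they will separate as growth resumes. Twelve lines per construct help average out insertion-site effects.

Could the five substitutions also damage a silencing element in the intron's DNA? That would push expression the same way, so it leaves the prediction intact. It matters if we later argue backwards from a rebound to an RNA mechanism. For that, we would add compensatory mutations that restore base pairing and ask whether lasting silencing returns, as it should if the stem is what counts.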